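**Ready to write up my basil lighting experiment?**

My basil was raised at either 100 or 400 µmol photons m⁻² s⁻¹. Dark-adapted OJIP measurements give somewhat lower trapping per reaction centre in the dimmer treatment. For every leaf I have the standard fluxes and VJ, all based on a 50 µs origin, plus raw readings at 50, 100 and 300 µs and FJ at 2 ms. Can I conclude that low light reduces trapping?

**Best answer**

Your fourfold gap in growth light could change how much excitation photosystem II units share. Standard fluxes ignore sharing and underestimate the better-connected group most, which can create or flip a difference like yours.

Estimate each leaf's curvature as C = (WE − W)/[VJ × W × (1 − WE)], where W = (F100 − F50)/(FJ − F50) and WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).

Multiply its fluxes by 1 + C, then test and report both versions. The model is still debated, so if they disagree, say so and check them against chlorophyll and gas exchange measurements.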